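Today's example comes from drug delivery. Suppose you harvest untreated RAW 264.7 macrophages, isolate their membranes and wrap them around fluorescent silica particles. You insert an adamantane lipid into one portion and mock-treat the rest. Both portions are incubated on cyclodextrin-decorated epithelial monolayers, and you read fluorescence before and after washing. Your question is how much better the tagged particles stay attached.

When you hear macrophages and adamantane together, ask whether a living macrophage was ever exposed to the tag. It matters because two days in 400 µM of the adamantane sugar Ac4ManNAda activates this cell line. CD11b goes up, and CD86 and F-actin reach roughly the levels that lipopolysaccharide produces, although nitric oxide is not induced. Such cells are stickier before cyclodextrin enters the picture, and you would need soluble adamantane and plain sugar controls to interpret their binding.

Now look at our order of events. The membranes came from untreated cells, and the tag went onto finished particles. A piece of membrane on silica cannot make more integrin or become activated. Both portions inherited the same proteins.

So the ordinary comparison is the right one. Subtract the background of a monolayer without particles from every reading. For each well, divide fluorescence after washing by fluorescence before washing. Then compare tagged with mock-treated particles across independent preparations, and report the difference as the attachment gained by adding the adamantane lipid.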